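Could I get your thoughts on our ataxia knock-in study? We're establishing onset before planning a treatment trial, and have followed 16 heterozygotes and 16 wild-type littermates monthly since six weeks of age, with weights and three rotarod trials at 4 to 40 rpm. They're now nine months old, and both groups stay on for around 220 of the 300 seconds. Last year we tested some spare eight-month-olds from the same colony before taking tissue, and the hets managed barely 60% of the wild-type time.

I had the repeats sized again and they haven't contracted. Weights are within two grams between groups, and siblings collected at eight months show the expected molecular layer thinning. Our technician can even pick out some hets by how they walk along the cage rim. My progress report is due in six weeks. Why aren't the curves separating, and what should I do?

The likeliest explanation is that monthly testing has trained your hets to compensate. Time on the rod reflects learned skill as well as coordination, so equal practice can let impaired mice catch up, even below the cutoff. Yours have practised since before symptoms began, whereas last year's spares were presumably new to the rod. With stable repeats, matched weights, thinning in siblings and a visible gait change, the disease is very probably there.

The quickest check is to run untested hets and wild types at eight to nine months, ideally 10 to 12 each, alongside your cohort. A gap only in the newcomers points to testing history. If neither set separates, last year's result may have been an overestimate or reflected different scoring. Check that clinging for a full rotation ends the trial.

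This week, also give your cohort unfamiliar tasks, scored blind. Try rapid reversals if your rod allows it, since their training may carry over to fixed speeds. Film hindfoot slips on 12 and 6 mm beams after two days of brief training, and add footprints and a ledge test scored 0 to 3, which formalises what your technician sees. If these are normal too, examine a few of their cerebella, since the siblings' pathology may not match theirs.

For onset, test separate untrained groups at perhaps three, five and seven months, as the colony allows. In the report, present the pathology and new motor data, and say that the curves overlapped in mice tested monthly from six weeks, with practice as the suspected reason. For the treatment trial, I'd use beam slips if they separate and keep the mice off the rotarod until the endpoint.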